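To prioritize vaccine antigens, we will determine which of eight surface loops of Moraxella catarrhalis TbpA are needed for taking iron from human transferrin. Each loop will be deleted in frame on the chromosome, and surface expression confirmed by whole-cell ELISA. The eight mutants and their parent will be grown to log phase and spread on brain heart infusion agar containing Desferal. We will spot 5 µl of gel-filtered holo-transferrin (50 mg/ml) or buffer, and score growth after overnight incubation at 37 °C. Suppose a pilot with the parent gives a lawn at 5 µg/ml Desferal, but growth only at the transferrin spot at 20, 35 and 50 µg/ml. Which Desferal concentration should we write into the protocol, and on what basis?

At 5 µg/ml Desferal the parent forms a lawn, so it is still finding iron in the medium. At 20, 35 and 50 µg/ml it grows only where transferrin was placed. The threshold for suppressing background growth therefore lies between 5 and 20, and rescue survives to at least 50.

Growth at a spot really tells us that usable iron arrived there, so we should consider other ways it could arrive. Gel filtration removes loose iron beforehand, but it cannot stop transferrin from releasing some overnight. The spotted solution carries over 1 mM bound iron, whereas 20 µg/ml Desferal is only about 30 µM. Even modest release might let another transporter feed the cells before the chelator captures the iron. That growth would be confined to the spot and would look just like uptake through TbpA.

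The pilot cannot exclude this risk, because the parent has every uptake route and the buffer spot brings no iron. If such a bypass operates, a mutant missing an essential loop will grow, and you will wrongly discard that loop. More chelator should suppress the bypass while sparing direct extraction by the receptor. Where that happens cannot be calculated, but a strain without TbpA would show it.

Plate a complete tbpA deletion beside the parent at 20, 35 and 50 µg/ml, and write in a concentration at which the deletion fails on transferrin while the parent grows strongly. Use 50 µg/ml as the provisional value, since the parent tolerates it, and keep the deletion in every run. I am confident in that criterion and fairly confident that 50 will meet it.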